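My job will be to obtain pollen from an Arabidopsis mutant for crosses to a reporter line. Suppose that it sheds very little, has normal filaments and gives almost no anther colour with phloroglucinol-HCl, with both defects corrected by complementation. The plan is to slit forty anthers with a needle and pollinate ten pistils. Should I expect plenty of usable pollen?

The plan seems to trust one narrow signal as an inventory. Anything in an unexpected form drops out of such an inventory. I remember this from mass spectrometry, where searches for RNA-linked peptides can miss the largest class because it bears an unlisted extra phosphate, possibly left by breakdown.

My narrow signal comes mainly from coniferaldehyde residues. Lignin short of those would look absent, and I would picture good pollen locked behind a faulty wall.

But anthers this pale can retain lignin autofluorescence, probably with altered composition, and open perfectly well. Their pollen can simply have aborted, in which case my needle would gain little. I don't know how common that is, so I can't forecast the yield. Nor does complementation make trapping "likely", since one gene can have separate effects.

Before preparing pistils, I'll compare three mutant plants with three wild types, sectioning stages 11 to 13 and Alexander-staining intact anthers. Closed anthers full of purple grains would justify slitting, once I've checked germination in vitro. Open anthers holding green, collapsed walls would tell me to expect little usable pollen.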